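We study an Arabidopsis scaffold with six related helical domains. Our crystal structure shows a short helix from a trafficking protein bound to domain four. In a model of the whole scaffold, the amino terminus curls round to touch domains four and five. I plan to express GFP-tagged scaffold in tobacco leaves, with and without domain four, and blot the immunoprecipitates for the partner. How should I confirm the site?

First, map your deletion onto the contacts that hold the scaffold shut. It removes part of the amino terminus's docking surface, so it could uncover related domains. If the scaffold is mostly closed and those domains can recognise the helix, expect the deletion to recover more partner than wild-type. Simply looking for a fainter band could make you reject a correct structure.

Establish the site with short fragments, which escape this masking. Model the helix against each domain in AlphaFold Multimer, trusting the ranking only if domain four separates from a known non-binder. Choose candidates with low interchain predicted aligned error and five agreeing models. Immunoprecipitate them alongside domain four and a predicted non-binder.

Then compare the full-length constructs in at least three experiments, dividing partner signal by captured scaffold. Include GFP alone, since wild-type may barely exceed it. Change the helix's most buried hydrophobic residues to alanine and check that any gained binding disappears. A motif-dependent gain, together with binding by other fragments, supports extra sites alongside the one you crystallised.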